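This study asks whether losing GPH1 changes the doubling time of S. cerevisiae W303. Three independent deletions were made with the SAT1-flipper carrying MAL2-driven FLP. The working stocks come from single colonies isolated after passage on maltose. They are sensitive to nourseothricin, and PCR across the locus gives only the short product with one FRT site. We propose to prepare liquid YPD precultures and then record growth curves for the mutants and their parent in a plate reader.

Ordinary liquid culture is appropriate for these strains. Their construction would matter if the MAL2 flipper were still in the chromosome and had to be kept there. At that stage, S. cerevisiae grows badly in broth containing nourseothricin and should be maintained on selective YPD plates. Here, drug sensitivity and the short PCR product show that the cassette has already gone, taking FLP with it. There is no marker left to maintain, and the deletion is stable without selection.

We will grow three separate precultures of each strain overnight in drug-free YPD at 30 °C. Each will be diluted to an OD600 of 0.05 in fresh medium, assigned to wells at random, and read every ten minutes with shaking. Wells of uninoculated medium will serve as blanks.

For each curve, we will fit the natural logarithm of blank-corrected density against time over the exponential phase. Doubling time equals ln(2) divided by the slope. We will report each isolate's difference from the parent with a confidence interval, and state whether the three isolates agree.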